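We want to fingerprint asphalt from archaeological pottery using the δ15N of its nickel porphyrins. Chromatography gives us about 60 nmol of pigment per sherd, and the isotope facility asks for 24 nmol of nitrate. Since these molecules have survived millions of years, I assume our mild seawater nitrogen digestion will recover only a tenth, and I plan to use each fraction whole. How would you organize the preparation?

Change the reagent before sacrificing whole fractions. Geological persistence does not imply resistance to hot, strongly alkaline persulfate. The related compound vanadyl octaethylporphine is converted almost completely, even without ultraviolet pretreatment. Milder recipes probably fall short because they supply too little hydroxide, so their yields are a poor basis for sizing samples.

Use 0.5 M sodium hydroxide containing 0.05 M recrystallized potassium persulfate, and take 6 nmol portions, which hold 24 nmol N. Evaporate them fully in combusted vials, add about 1 mL of reagent, close tightly, and try 55 minutes in the autoclave at 120°C. Include the vanadyl compound as a control. Divide blank-subtracted nitrate by four times the pigment amount to obtain recovery, and recheck your base if the control falls short.

Full conversion without irradiation has not been demonstrated for nickel complexes or natural extracts. For now, give your samples six hours of ultraviolet light in dichloromethane before drying, and run unexposed portions beside them. Keep solvent volumes small and carry blanks through both routes. Retire the lamp only when recoveries and isotope values agree.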